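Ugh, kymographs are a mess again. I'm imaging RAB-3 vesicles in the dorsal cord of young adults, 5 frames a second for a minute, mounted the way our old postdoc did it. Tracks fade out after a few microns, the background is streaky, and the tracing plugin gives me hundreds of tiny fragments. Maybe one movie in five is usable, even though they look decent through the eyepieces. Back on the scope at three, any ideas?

My best bet is the mount: if the cord is tilted or shifting slightly, vesicles leave the focal plane and the plugin sees fragments. Your eyes easily forgive that much movement.

Before three, play a bad movie and watch the bright stationary puncta. If they wobble or blur together, the worm is moving. If tracks always vanish at the same spot, the cord is leaving focus or your line. If everything dims with time, it's bleaching, unless refocusing at the scope restores it. Straight streaks along the time axis are just stationary RAB-3, which can swamp faint vesicles.

Today, try fresh 10% agarose pads with about 0.5 µL of 0.1 µm polystyrene beads and only a few worms. Alternatively, use 5% pads with 1 to 3 mM levamisole, keeping this consistent because anesthetics can alter transport. Let them settle for five minutes and finish within about 20. Choose animals with the dorsal cord near the coverslip and at least 20 to 30 µm sharp in one plane, and use focus lock if you have it.

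If your inherited mount is Pluronic alone, adults can crawl through it. Try pressing the coverslip onto 30 µm spacer beads in the gel, flattening them to about half their diameter so the glass grips them. Results vary, so recheck the stationary puncta.

For bleaching, find worms in transmitted light, lower the excitation, and try 100 to 150 ms exposures with 2×2 binning. If stationary puncta dominate, deliberately bleach a stretch and record fresh vesicles entering it. Make a ten-second test kymograph before committing to each animal.

For existing movies, correct sideways drift with StackReg, draw a 3 to 5 pixel wide line on the maximum projection, and subtract the temporal median to suppress stationary signal (keep the original for pauses). If tracks look continuous but still fragment, try KymoButler or trace by hand. Out-of-focus stretches can't be recovered.

If a still, well-focused cord remains too crowded, try a commissure or asynaptic stretch, where single vesicles stand out better.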